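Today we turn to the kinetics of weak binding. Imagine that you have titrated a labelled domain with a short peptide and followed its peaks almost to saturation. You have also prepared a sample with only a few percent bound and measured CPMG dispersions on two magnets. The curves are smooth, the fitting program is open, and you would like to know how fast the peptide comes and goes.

Fix the bound population from your titration, and let the bound state have its own R2. Add total protein P, total ligand L and Kd to get S. Your population is then pB = [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations with one kex, a shift difference for each residue, and two R2 values for each residue on each magnet. Multiply kex by (1 − pB) for koff, and divide that by Kd for kon.

Why take the trouble? A small peptide adds little mass, so equal R2 values seem safe. But it can shuffle between bound poses, broadening the bound signals. Forbid that broadening, and the program lowers the population instead. You get beautiful curves, correct shifts, and a Kd that may be ten times too large. We have too little evidence to call that typical.

So look at your last titration spectrum. Are the binding-site peaks still weak? Run the ordinary fit as well, and report both off-rates. If the peaks are sharp and its Kd matches the titration, equal R2 values are reasonable.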